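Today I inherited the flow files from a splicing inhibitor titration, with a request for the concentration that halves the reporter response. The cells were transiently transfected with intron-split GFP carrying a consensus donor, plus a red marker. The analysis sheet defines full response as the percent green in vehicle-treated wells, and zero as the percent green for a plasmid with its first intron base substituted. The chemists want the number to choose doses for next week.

My estimate depends on that zero, and it is probably far too high. With consensus flanks and abundant plasmid, either single donor substitution can leave many cells green. Subtracting them would shrink the range and exaggerate potency.

I need a two-hit control, so I will change both donor bases and confirm that it matches marker-only cells, since this rule may vary between introns. Using identical gates in a repeat run, I will calculate (treated − double mutant)/(vehicle − double mutant) and refit. I will also fit intensity, because percent green can saturate.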